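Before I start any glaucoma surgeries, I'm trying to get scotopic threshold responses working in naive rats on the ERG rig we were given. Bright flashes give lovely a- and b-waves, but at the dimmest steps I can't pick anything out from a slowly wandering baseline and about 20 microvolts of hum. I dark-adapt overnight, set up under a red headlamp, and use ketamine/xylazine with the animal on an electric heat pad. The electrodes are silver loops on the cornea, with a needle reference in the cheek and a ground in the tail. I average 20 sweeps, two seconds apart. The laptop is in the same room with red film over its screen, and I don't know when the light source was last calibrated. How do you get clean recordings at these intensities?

Tackle the hum first, starting with the heat pad. The rat STR is only around 5 to 20 microvolts, so your noise could easily bury it. Record briefly with the pad unplugged at the wall, then with the laptop on battery. If the pad is responsible, use circulating water or a prewarmed gel pad, keeping the rat near 37°C. For remaining hum, twist the leads together, use one ground point and add a Faraday cage. Keep the notch filter as a last resort, since it distorts waveforms.

The wander is usually electrode contact or breathing. Chloride the silver loops, for example in bleach for 15 minutes followed by thorough rinsing, and seat them with a little carboxymethylcellulose. A matching chlorided ring around the sclera is often a quieter reference than a cheek needle. Aim for similar impedances below about 5 kilohms, steady the head and keep leads off the chest. Use tropicamide and topical anaesthetic, and check anaesthetic depth if the eyes drift.

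Stray light can suppress the STR while leaving bright responses looking lovely. Red film leaks, so move the laptop outside or enclose it, cover indicator LEDs, and keep the headlamp dim and indirect. Allow 10 to 15 minutes of complete darkness after setup. Sitting in the room for 20 minutes yourself will reveal leaks.

Start with a bandpass of about 0.3 to 300 Hz and average 40 to 60 sweeps, rejecting those with movement. Your two-second interval is fine. Step from about -6.5 to -4.5 log cd·s/m², looking for a positive peak near 120 ms and a trough near 220 ms. Include a run with the flash blocked to show your noise floor.

Until you can borrow a photometer that integrates flashes, work down from a small b-wave in 0.3 log steps, before any bright flashes. The STR should dominate over roughly the last log unit before responses vanish. If the baseline is quiet and it's still missing, recheck light leaks and calibration.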